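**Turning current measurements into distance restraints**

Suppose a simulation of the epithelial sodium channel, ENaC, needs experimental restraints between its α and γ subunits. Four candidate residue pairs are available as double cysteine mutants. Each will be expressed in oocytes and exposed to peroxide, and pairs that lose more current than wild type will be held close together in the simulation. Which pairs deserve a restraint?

That comparison cannot decide. In oocyte-expressed ENaC, one engineered cysteine can substantially increase peroxide inhibition, and DTT does not reverse the loss. A restraint could therefore join residues that never link.

Take wild type, both single mutants and each double mutant through peroxide and then DTT. Where either single shows extra, DTT-resistant loss, repeat all four constructs in fresh oocytes with 1 µM copper sulfate for 40 seconds as a starting exposure, a wash, and 10 mM DTT for 1 minute. Restrain only pairs whose inhibition needs both cysteines, survives washing and reverses with DTT.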